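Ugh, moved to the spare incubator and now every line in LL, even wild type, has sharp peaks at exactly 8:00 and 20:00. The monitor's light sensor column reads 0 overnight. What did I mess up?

The spare incubator is almost certainly still running a 12:12 light program, on at 8:00 and off at 20:00. The overnight zeros mean darkness, and the sharp peaks are startle responses to the switching.

Set the lights to stay on in every program step, and check for a plug-in timer if the controller looks right. Make sure there is no leftover temperature cycle too, since that can entrain flies even in LL. Then confirm that the sensor reads 1 all night with the door shut.

You can probably rescue the run. Keep these days as LD entrainment and, if the flies and food look good, record another seven to ten days in true LL. The spikes should vanish immediately, and wild type should lose its rhythm within a few days.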